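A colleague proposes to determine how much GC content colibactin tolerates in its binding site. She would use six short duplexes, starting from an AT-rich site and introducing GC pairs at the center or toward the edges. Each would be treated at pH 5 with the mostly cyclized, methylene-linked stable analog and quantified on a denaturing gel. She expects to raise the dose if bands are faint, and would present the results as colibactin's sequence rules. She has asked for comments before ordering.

Add producing bacteria to the design, and begin with just the native duplex and the one with both central pairs changed to GC. Colibactin tolerates one central GC pair but almost completely fails with two at pH 7.4. The analog crosslinks that rejected site robustly at pH 5, presumably because it lacks the charged center. Her plan would thus credit colibactin with a site it avoids, and extra dose would only blur the ranking.

One suitable exposure is 60 μL of culture at OD600 0.4–0.5 with 2 μg of DNA in 140 μL of DMEM-HEPES, pH 7.4, for 5 hours at 37 °C. She should run an isogenic nonproducer alongside, and test the analog in both her acidic buffer and this medium, with vehicle controls and subsaturating doses.

Each lane yields 100 × crosslinked / (crosslinked + uncrosslinked) intensity, and sites are ranked within each agent. Agreement would justify central, reacting and flanking substitutions and mapping of the reacting bases. Short of a match on both counts, she should take colibactin's rules from the bacteria.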